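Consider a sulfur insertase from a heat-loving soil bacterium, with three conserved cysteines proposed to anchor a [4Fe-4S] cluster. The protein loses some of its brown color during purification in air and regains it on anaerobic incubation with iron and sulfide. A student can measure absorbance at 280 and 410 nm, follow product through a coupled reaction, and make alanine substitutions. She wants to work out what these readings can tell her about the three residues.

Begin with the signal. A410 is roughly proportional to protein concentration times the fraction carrying a cluster, while A280 mainly tracks protein. Their ratio cancels concentration, giving an estimate of relative occupancy:

R = (variant A410/A280) / (wild-type A410/A280).

The estimate is approximate because clusters also absorb at 280 nm.

Occupancy depends on the sample's history. After purification, it reflects loading in cells and survival in air, so a weakened site might give an R near one-half. Reconstitution removes oxygen and supplies excess building material, probably allowing even that site to fill. R can then approach one.

Activity is approximately occupancy times the turnover of loaded enzyme. If the refilled site still works, a single variant can retain around two-thirds of normal activity. Examining only reconstituted singles can therefore hide a real ligand. Removing more ligands should make refilling harder, which leads to this procedure.

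1. Construct three singles, three doubles and the triple, which is the candidate cluster-free control.
2. Measure R immediately after purification with matched air exposure, when singles should differ most clearly from wild type.
3. Reconstitute identically, desalt, and remeasure at equal concentrations. Include the triple to estimate nonspecific absorbance.
4. Assay equal protein amounts on a common scale, replicating enough to detect a 30% drop. Load more variant only if pilot signals are weak.
5. Vary enzyme and time to confirm that the coupled response is linear.
6. Replace any nearby cysteine alone and with the adjacent ligand. A steep further loss suggests that it can stand in.
7. Verify folding, and establish cluster type through EPR and iron and sulfide analysis.

An initially low R and activity falling from singles through doubles to triple support the assignments. These rough sizes rest on thin evidence, and one substitution inactivates many enzymes, so she must measure the whole series. Activity restored in vitro does not demonstrate function in cells.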